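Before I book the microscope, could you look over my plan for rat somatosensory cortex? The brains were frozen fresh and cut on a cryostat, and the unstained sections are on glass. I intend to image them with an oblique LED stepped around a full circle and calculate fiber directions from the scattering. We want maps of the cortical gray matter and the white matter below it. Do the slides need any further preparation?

Your sections are fresh-frozen, so they have never been through dewaxing. Gray matter orientations get lost when paraffin sections are cleared in xylene, which is why those are best scanned with their wax intact. Frozen sections work without wax, so go ahead as planned.

Illuminate at about 45°, use 10–15° steps at one exposure, and divide by matching blurred, normalized diffuser frames. Opposing peaks give each orientation as (φ₁ + φ₂)/2, modulo 180°. As usual, check that cortical patterns repeat between adjacent sections.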